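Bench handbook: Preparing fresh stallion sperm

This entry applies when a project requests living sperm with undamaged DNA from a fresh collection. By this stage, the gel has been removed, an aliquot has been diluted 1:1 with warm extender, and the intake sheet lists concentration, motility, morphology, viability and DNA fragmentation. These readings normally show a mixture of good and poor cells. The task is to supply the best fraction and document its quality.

Mixed readings arise because ejaculates contain several populations, which differ in density.

1. Adjust the sample to 30% iodixanol (1.163 g/ml), because intact sperm mostly float there while dead and fragmented sperm sink.
2. Layer it between 40% and 20%. The 40% underneath only cushions, since it supports both populations.
3. Spin for 20 minutes at 1,000 × g to form bands.
4. Remove the malformed surface cells, then collect the 20%/30% interface, where intact sperm gather.
5. Compare every band with the intake readings, because validation is still limited.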